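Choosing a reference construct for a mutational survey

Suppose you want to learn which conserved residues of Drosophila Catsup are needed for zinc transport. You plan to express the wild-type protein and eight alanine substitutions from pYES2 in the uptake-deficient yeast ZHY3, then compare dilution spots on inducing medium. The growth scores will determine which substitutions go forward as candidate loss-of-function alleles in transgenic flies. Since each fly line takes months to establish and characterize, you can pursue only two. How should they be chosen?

The choice depends on knowing what an active transporter does to this host. Catsup is an ER/Golgi ZIP that releases organellar zinc into the cytosol, and the resulting excess slows ZHY3 despite its poor uptake. An inactive variant can therefore outgrow the wild type. Selecting the weakest growers as loss-of-function alleles could send two working transporters into flies.

Begin by preparing galactose/raffinose plates in three versions: unsupplemented, with 20 µM of the cell-permeable chelator TPEN, and with 3 mM ZnCl₂. Add a dextrose plate to reveal growth differences unrelated to induction. Spot tenfold dilutions from equal starting densities, placing wild-type Catsup and empty vector on every plate, and incubate at 30 °C.

Next, compare each strain with itself across the plates. This is the decisive step. The wild-type Catsup strain grows better on TPEN and suffers more than the vector strain from added zinc. A variant with both responses behaves consistently with zinc transport into the cytosol. A smaller gap from the vector is insufficient, since inhibiting the vector strain would also produce one.

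Then check the interpretation. TPEN binds other metals, so add zinc back to TPEN plates and look for loss of rescue. Measure expression of every variant, because an absent protein says nothing about a residue's role in transport. Include a comparably expressed transport-dead control to show how much slowing comes from making the protein.

Finally, sort the variants. Those that slow growth and show both responses are probably still active. Those that remain slow regardless of treatment cannot be classified from growth alone. For the fly work, choose two that are expressed like the wild type but have lost its TPEN-reversible growth defect and its extra sensitivity to zinc.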